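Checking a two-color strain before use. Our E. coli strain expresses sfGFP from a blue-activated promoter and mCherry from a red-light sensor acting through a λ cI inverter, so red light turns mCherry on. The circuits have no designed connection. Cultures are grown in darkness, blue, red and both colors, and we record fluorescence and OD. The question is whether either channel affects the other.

Predict crosstalk from the cI level, then test against an inverter-free strain.

1. Mark the conditions without red as cI-high. Provisionally expect lower sfGFP there, even without a designed cI target.
2. At fixed blue, divide background-corrected sfGFP/OD with red by that without. A ratio above one suggests repressor-associated suppression, whereas mCherry burden predicts below one. Near one could mean cancellation.
3. Repeat without the inverter. Losing the dependence implicates it, although burden also changes.

The evidence comes from one strain, so measure the effect in yours.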